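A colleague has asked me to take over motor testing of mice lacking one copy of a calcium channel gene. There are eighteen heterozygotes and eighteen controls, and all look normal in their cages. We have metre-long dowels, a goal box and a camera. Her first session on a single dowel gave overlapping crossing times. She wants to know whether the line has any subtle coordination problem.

Her times leave the question open. Mice that struggle to walk a dowel can sometimes crawl along it without losing speed. My priority is therefore to record how each crossing is made.

1. I will pilot 12, 10, 8 and 6 mm dowels with controls to confirm that they range from easy to hard. A deficit could show only midway through that range, or only at 6 mm.

2. After two training days, I will film three trials per size, widest first, with belly and hindlimbs in view.

3. I will classify every coded video using preset definitions. A walk has paws stepping on top and no belly contact. A crawl has belly dragging or side clasping. Falls, jumps and slips needing rescue are failures.

4. My main outcome will be walked trials divided by attempted trials, including failures. Each mouse counts once per diameter, according to whether it walked most trials. I will apply Fisher's exact test at each size, requiring p below 0.0125.

5. I will measure time and hindlimb slips over the central 70 cm and present them by style. Keeping only walks could discard the worst affected mice, and low slip counts in crawlers might just reflect their grip.

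6. I will check whether body weight or hanging wire performance explains any crawling.

7. For confirmation, I will examine short steps, interlimb coordination and rhythm on a horizontal ladder, where times and missteps can also look normal. Irregularity is CV2, the mean of 2|b − a|/(a + b) for consecutive step times a and b.

More crawling at similar speed would support a deficit hidden by a change of strategy. I will write "no impairment detected" only if style, failures, slips and times all match on demanding dowels. Since masking is documented in just one line and other labs' results vary, I must also compare crawl and walk durations on each dowel myself.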